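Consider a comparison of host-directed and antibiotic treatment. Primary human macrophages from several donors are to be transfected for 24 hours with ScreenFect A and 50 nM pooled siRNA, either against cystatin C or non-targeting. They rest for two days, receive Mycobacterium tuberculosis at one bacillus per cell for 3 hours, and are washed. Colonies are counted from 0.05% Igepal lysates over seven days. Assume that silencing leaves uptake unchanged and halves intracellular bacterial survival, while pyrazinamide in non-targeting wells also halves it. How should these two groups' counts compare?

The count in each well depends on how many bacilli enter, what fraction survive, and what fraction of those are recovered as colonies. Uptake is stipulated to be equal and survival is halved in both groups, so a difference would have to come from recovery. Both groups share donors, lipid reagent, siRNA concentration, resting time and lysis. General effects of transfection and detergent should therefore cancel, because the antibiotic is being tested in transfected cells too.

One thing that is not shared is pyrazinamide carried into the lysate, which could in principle suppress colonies after plating. It would have to remain inhibitory on the agar to do so. Removing the medium, diluting the lysate and spreading it on a plate lower its concentration by orders of magnitude, and pyrazinamide has little activity at the near-neutral pH of ordinary mycobacterial agar. Carryover should be negligible.

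The other possible asymmetry is macrophage loss. If cystatin C silencing made infected cells die or detach, their bacilli would be discarded with the medium and appear to have been killed. Mimicking a further twofold effect would require losing about half of the infected cells in that group alone. With one bacillus per cell and a two-day rest after transfection, nothing given suggests selective loss on that scale, and inspecting the monolayers at the later harvests would reveal it.

The two groups should give about the same colony counts, each roughly half that of untreated non-targeting wells from the same donor at the times when the assumed halving applies. Their ratio should be close to one, with similar counts immediately after the 3-hour uptake. This would show effects of comparable size at the pyrazinamide concentration used, without implying a shared mechanism.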